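Labels that pass between cells make their source seem more widespread than it is. In roots, part of an mCherry reporter intended for the endoplasmic reticulum stays loose and enters adjacent cells. Those cells then appear to express a gene that is silent in them.

In mixed cultures, dye seeps out of cells with stained mitochondria and is taken up by unstained ones, mimicking the transfer of whole organelles. Either way, the fluorescence is real but was acquired from a neighbour.

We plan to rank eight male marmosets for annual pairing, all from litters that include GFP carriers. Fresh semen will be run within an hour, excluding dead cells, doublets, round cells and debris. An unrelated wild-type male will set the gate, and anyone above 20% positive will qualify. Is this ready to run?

The plan treats possession of a label as proof of its source, so any recipient can qualify. Blood cells acquired from a littermate before birth might act like the expressing root cells or stained donors, with sperm as their neighbours. This mechanism is unconfirmed, but gating cannot remove signal on the sperm themselves.

The plan is not ready. A non-carrier can score around a third positive with PCR-negative sperm, although the frequency of such males is unknown. Replace the ranking with these steps.

1. Culture skin fibroblasts, freeze, thaw and reculture for at least five days to deplete blood cells.
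2. Check that identically treated cultures from females with male littermates lack the Y-linked gene SRY.
3. Run transgene PCR on fibroblasts and sperm, with host-gene, positive and negative controls.
4. Repeat weak or conflicting tests using purified sperm.
5. Pair males positive in both tissues.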